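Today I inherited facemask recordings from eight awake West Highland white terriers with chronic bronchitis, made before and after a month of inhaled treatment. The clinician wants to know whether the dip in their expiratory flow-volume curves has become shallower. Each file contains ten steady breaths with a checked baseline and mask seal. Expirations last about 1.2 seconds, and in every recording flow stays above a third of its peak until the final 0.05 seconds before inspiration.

A flow-volume curve gives each part of a breath space according to the air it moves, however long it takes. That becomes a problem when a dog empties early and then exhales very slowly for most of expiration, as can happen with severe bronchial collapse. I would have to measure such a tail against time.

These dogs maintain substantial flow until the last 0.05 seconds, so slow flow can occupy only about 4% of expiration at the end. There is no long tail for the loop to conceal at either visit. The ordinary analysis suits the question, particularly as bronchitis can cause scooping.

I'll draw the loops and divide peak expiratory flow by the flow when half the tidal volume has been exhaled. Then I'll take each dog's median at each visit and report the paired changes with their uncertainty. A lower ratio would be consistent with a shallower dip, which I'll check on overlaid loops. I'll also report tidal volume and breathing rate, since changes in effort can alter the shape.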